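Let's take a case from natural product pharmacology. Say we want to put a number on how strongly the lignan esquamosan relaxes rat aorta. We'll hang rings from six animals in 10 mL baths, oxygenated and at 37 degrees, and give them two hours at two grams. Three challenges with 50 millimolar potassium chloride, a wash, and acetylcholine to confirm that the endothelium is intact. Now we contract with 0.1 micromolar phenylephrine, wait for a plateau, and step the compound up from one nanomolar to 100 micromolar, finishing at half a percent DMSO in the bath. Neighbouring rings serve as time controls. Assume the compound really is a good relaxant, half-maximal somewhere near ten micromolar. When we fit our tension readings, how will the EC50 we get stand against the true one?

Let's start with what goes into the bath besides the lignan. The potassium and acetylcholine wash out, but DMSO accumulates, and half a percent is about 70 millimolar, which can relax aorta a little. What matters is how much is present around the midpoint. If we dose in proportion from a 20 millimolar stock, we have only 0.05% at ten micromolar, where it should do very little. At 100 micromolar, a good relaxant has already removed roughly 90% of the tone, so even if DMSO takes a fifth of the remainder, we gain two percentage points. If our dilutions bring solvent in earlier and it removes, say, 15% of the tone at the midpoint, ten micromolar reads as roughly seven. Giving the time controls matching DMSO additions lets us correct for that.

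Next, phenylephrine tone can fade during a long series and pass for relaxation. We would need to lose about a third of it by the midpoint to shift the estimate threefold, and our neighbouring rings would show that plainly.

Finally, a lipophilic lignan could stick to the bath or precipitate, making it look weaker. Doubling the EC50 would mean losing half the compound around ten micromolar, and nothing here suggests that. Any solubility trouble is likelier at the top dose.

So we should get an EC50 close to the true one, near ten micromolar and probably within a factor of two, with any solvent bias slightly towards greater potency. That value applies to endothelium-intact rings at this level of phenylephrine contraction.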